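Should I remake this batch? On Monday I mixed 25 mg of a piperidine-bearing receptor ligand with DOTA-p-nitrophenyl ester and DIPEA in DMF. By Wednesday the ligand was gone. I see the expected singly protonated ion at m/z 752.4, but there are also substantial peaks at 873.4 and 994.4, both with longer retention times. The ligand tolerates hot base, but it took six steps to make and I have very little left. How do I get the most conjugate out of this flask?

Best answer: Most people would collect the 752.4 peak and write off the others, but that throws away much of your ligand. Your ions climb in steps of 121, which fits the conjugate bearing one and two surplus p-nitrophenyl groups on DOTA. A third would appear at 1115.5. All of these species revert to the desired compound when warmed. Leave the DIPEA and DMF in the flask and give it three hours of stirring at 70 °C. Purify once a fresh injection shows the heavier peaks have collapsed into 752.4.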